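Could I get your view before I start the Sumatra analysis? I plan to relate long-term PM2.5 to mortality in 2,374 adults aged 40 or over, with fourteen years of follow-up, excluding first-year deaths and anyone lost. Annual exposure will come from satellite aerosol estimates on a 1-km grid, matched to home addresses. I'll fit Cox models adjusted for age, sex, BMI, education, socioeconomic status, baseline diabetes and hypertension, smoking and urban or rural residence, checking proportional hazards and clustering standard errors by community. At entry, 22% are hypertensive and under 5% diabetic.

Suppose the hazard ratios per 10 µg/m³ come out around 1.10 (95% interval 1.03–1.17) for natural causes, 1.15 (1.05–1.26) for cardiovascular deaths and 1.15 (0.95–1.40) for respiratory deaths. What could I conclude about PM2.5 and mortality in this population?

The obvious reading is that people with higher long-term PM2.5 exposure die at higher rates: about 10% higher per 10 µg/m³ for natural causes and 15% higher for cardiovascular causes, with both intervals excluding no association.

What gives me pause is adjusting for hypertension and diabetes. Pollution may contribute to both, so holding them fixed could remove part of the effect you want to measure. For that to change the conclusion, though, much of the effect would have to run through disease already present at entry. Diabetes affects under 5% of your cohort, and pollution probably accounts for only a small share of the 22% with hypertension. Anything developing during the fourteen years of follow-up isn't adjusted away. Blocking this pathway would also tend to pull the hazard ratios towards 1, and you would be seeing the associations despite that. I'd keep the model as planned.

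So the straightforward reading holds. You could conclude that long-term PM2.5 is associated with higher natural-cause mortality (1.10, 1.03–1.17) and cardiovascular mortality (1.15, 1.05–1.26) in these Sumatran adults aged 40 or over, after adjustment for the measured risk factors. The respiratory estimate is similar in size but inconclusive, probably because there are fewer deaths. Report it as compatible with anything from a 5% lower to a 40% higher hazard.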